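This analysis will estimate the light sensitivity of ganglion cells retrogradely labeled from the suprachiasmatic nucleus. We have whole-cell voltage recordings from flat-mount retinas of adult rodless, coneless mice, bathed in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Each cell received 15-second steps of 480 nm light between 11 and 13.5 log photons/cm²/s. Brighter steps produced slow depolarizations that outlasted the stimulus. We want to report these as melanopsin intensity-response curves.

These retinas have no rods or cones, so light cannot modulate photoreceptor glutamate release onto OFF bipolar cells. The existing recordings can be analyzed in the usual way.

Where cones are functional, the same three drugs can leave OFF transmission partly intact, probably through GluK1 kainate receptors. Ganglion cells may then hyperpolarize throughout illumination and burst afterward, even when population spike recordings look silent. Such preparations call for the GluK1 antagonist ACET at 1 μM before responses are assigned to melanopsin. Findings vary among laboratories, so anyone using intact retina should compare voltage with and without it. Here that light signal has no source, and we need no additional antagonist.

For each step, we will take the lower voltage envelope, average its last five seconds in light, and subtract the prestimulus baseline. We will plot this amplitude against log intensity for each cell and measure recovery after offset separately. Depolarization that develops slowly, increases with brightness and decays over many seconds will be reported as melanopsin-driven.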